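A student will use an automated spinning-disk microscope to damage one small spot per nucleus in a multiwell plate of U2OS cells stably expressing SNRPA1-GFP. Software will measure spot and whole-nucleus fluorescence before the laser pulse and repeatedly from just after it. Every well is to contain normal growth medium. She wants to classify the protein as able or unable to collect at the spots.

Question 1. Why could this plate give the wrong classification?

Answer. It tests only the condition in which stable SNRPA1-GFP shows little or no recruitment in U2OS cells. The protein accumulates at laser damage after transcription or splicing is inhibited, and automating more untreated wells does not supply that condition.

Question 2. How should she rearrange the plate?

Answer. She should run neighboring wells with vehicle, 50 μM DRB and 100 nM spliceostatin A, plus GFP-only wells. Dosing should follow the stage's route, so each well has had just over an hour when it receives the same laser pulse.

Question 3. How should she reach a verdict?

Answer. Using background-corrected values, she divides the spot's after-to-before ratio by the nucleus's. A result above one, beyond the scatter at undamaged spots, is positive. If every well is negative, she checks γH2AX and tries transient expression at roughly double to quadruple the stable level. If only drugged wells are positive, as expected, she classifies the fusion as recruited in an inhibitor-dependent manner.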